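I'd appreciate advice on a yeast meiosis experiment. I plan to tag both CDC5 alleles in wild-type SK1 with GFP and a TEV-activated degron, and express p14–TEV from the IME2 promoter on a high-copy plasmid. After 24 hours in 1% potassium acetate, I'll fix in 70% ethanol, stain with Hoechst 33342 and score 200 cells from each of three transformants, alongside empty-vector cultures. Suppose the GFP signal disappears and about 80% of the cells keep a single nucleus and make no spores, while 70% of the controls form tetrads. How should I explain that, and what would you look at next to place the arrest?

Let's follow a cell into acetate. It switches on IME2 early, makes protease, replicates its DNA and starts recombination. Cdc5 normally rises hours later, when Ndt80 becomes active, so the protease is already waiting. Our cell has grown with functional Cdc5 but now loses it just when it needs to resolve joint molecules, dismantle the synaptonemal complex and prepare for the first division.

Could the protease itself be stopping the cell? Our empty vector doesn't test that. However, TEV recognises a fairly stringent seven-residue sequence and is generally well tolerated by yeast, including in meiosis. To explain this result, off-target cutting or expression burden would have to block most cells that would otherwise sporulate, which is unlikely. We can include the protease plasmid in untagged SK1 next time to confirm that.

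We should also ask what the missing GFP tells us. By 24 hours, cells that finish meiosis have normally destroyed Cdc5, and ethanol can weaken GFP fluorescence. That limits the endpoint image as evidence of depletion, so we'd compare both strains by immunoblot at roughly 5 to 8 hours. It doesn't undermine the nuclear counts, and the control tetrads show that tagged Cdc5 works.

So we'd explain the result as meiotic depletion of Cdc5 blocking the first nuclear division, most likely at metaphase I after delayed prophase exit. The escapers probably had few or no plasmid copies. To place the arrest, we'd sample hourly from about 2 to 12 hours, since spindles may deteriorate by 24, checking DNA content and staining formaldehyde-fixed cells for tubulin and tagged Pds1, with Zip1 on spreads. Replicated DNA, separated poles, a short bipolar spindle and retained Pds1 would indicate metaphase I. Unseparated poles with full-length Zip1 would indicate pachytene, while unreplicated DNA would point to an entry defect.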